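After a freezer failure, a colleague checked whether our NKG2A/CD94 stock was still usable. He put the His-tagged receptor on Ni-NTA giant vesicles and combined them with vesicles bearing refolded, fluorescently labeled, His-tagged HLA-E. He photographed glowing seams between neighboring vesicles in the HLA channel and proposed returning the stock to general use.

Most people would first compare those seams with uncoated vesicles, but that misses adhesion caused by the ligand. Refolded, labeled class I MHC can form seams alone, although many tagged proteins cannot. Evidence is limited to one laboratory, so he should check HLA-E directly by imaging it without receptor at identical loading. After background subtraction, seam intensity divided by the sum of both free rims gives his baseline, with 1 meaning overlap. He should then color the populations differently and judge the stock only from receptor–ligand seams, read against that baseline.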